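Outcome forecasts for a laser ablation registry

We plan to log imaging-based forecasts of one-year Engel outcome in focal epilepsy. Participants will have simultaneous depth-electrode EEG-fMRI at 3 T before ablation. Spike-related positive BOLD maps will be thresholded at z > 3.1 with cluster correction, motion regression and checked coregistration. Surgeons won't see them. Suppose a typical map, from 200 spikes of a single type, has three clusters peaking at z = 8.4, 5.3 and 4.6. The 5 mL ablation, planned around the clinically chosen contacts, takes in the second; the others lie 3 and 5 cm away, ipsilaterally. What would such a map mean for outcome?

The tempting interpretation is that the strongest cluster marks the generator, the laser misses it, and seizures continue. That depends on whether the ranking reflects the epilepsy or the measurement.

Chance and motion are unconvincing explanations for a peak of 8.4 from 200 spikes after correction and regression, and checked coregistration won't be out by 3 cm. A single spike type also argues against several independent foci having been pooled. Propagation is harder to exclude, since BOLD is too slow to order events milliseconds apart, and a downstream region or its draining vein can respond more strongly than the source. Those distant clusters could therefore be either tissue capable of starting seizures or followers that fall quiet after ablation.

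What bothers me most is the hardware. A z score measures an effect relative to its uncertainty, and metal contacts at 3 T cause susceptibility losses extending several millimetres, sometimes a centimetre or more. A 5 mL ablation is equivalent to a sphere of roughly 1 cm radius, and yours is planned around contacts. You are therefore systematically treating tissue where the scan is least sensitive. With comparable noise, losing about 37% of the signal would turn 8.4 into 5.3, and the true peak could be entirely hidden in the void. The remote clusters may suffer no such penalty, depending on where the other electrodes run. A correctly targeted focus and a missed one could both produce your map, and blinding the surgeons does nothing to separate them.

I would log this as indeterminate, with the chance of Engel I at or slightly below your usual ablation rate for that pathology. I'm fairly confident it cannot justify a firm forecast of failure, though much less sure that dropout has actually reversed the order. Before fixing the registry's scoring rule, add local temporal signal-to-noise for each cluster and the ablation target, taken from the existing scans, so you know when the peaks can fairly be compared.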